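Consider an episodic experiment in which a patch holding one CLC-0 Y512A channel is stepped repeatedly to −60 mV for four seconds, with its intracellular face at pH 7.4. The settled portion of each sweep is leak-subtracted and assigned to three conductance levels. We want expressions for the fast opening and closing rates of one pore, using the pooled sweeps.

Let each independent pore open at rate α and close at rate β. Level zero offers two closed pores and level one offers one. Dividing transition counts N by the available pore time gives:

α = (N₀₁ + N₁₂)/(2T₀ + T₁)

By symmetry, β = (N₂₁ + N₁₀)/(2T₂ + T₁).

However, Y512A's slow gate shuts both pores about once per second, padding T₀ and lowering α. Rejecting blank sweeps cannot fix this, because closures under 200 ms hide among fast events in active sweeps.

True fast closures survive with probability exp(−t/τ₀), where τ₀ = 1/(2α). Fewer than 1% therefore outlast 5τ₀, and these hold about 4% of fast zero-current time.

Accordingly, fit τ₀ to the early straight part of the pooled semilog survival curve. Drop zero-current events exceeding 5τ₀, approximately 50 ms, with their entries and exits, before applying the formulas. Never count transitions across sweep boundaries.

Since N₁₂/T₁ estimates α without T₀, a larger value reveals leftover inactivation. C212S largely avoids the problem, though evidence is limited, so view your own sweeps at 5 Hz.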